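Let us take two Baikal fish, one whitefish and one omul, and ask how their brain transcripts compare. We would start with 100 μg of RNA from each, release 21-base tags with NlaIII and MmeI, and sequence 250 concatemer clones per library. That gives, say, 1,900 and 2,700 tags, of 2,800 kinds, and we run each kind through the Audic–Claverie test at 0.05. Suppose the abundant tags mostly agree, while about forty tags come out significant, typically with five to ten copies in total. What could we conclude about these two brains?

At face value, we have two brains with broadly similar abundant transcripts and a small set of differences among the rarer ones.

We might suspect that chance produced the whole list, since 5% of 2,800 comparisons is 140, well above our forty. But most of those comparisons could never reach significance. A tag needs roughly five copies before even a completely lopsided split can pass, and we have only 4,600 tags to share among 2,800 kinds. Once every kind has its first copy, 1,800 remain, enough to bring at most 450 kinds up to five. Because abundant transcripts take many of those copies, a realistic figure is roughly 100 to 200. At 0.05 we would then expect around five to ten false positives, and even the extreme case gives only about twenty.

Forty is therefore more than counting noise comfortably explains. We still cannot say which entries are the false ones, and counts this small give very poor estimates of fold change. A tag can also vanish from one library through a sequence difference in the tag or its NlaIII site, so we would confirm interesting candidates by qPCR.

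The first reading holds for these two samples: they agree broadly, with a probable real excess of differing tags. With one fish of each kind, we would need more individuals before calling any of these a difference between whitefish and omul.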